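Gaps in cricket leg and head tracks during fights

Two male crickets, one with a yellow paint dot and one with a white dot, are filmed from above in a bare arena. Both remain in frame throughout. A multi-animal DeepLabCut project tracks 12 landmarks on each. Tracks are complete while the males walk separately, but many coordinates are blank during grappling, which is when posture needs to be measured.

Cause: Multi-animal mode has to assemble detected points into bodies and link them across frames. Contact disrupts those steps, so points are dropped or identities exchanged. Extra labeling seldom helps much.

Fix: Rebuild as a single-animal project, which predicts every named point in every frame, and let the paint supply identity.

1. Create the project with `multianimal=False`.
2. List each landmark once per cricket, as in `yellow_head` and `white_head`, giving 24 body parts. Keep skeleton links within each male.
3. Label both males by paint color in every training frame, with plenty of grappling.
4. Add about 200 frames at a time until held-out accuracy stops rising.

Verify: Support for this approach is limited and mostly from mice, so compare both projects on hand-labeled fights and quiet periods withheld from training. Divide correct points (right cricket, right landmark, within your distance tolerance) by all hand-labeled points. Dividing by predicted points would conceal the blanks. Count misplaced points and wrong landmarks separately, since these can increase, and flag sudden jumps.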